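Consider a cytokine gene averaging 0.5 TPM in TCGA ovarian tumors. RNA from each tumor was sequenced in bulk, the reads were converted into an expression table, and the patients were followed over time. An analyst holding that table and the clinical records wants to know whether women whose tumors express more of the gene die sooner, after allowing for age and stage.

Each value arises from software assigning reads to genes, so write x = signal + pipeline error. Assuming independent errors of equal variance, two pipelines correlate at Var(signal)/[Var(signal) + Var(error)]. With few reads, error can plausibly rival signal, and correlations can fall to around 0.4, enough to change survival conclusions. One table cannot expose this. Therefore, download both STAR and legacy RSEM values, naming one primary beforehand. Correlate them in shared patients, standardize each as (x − mean)/SD, and fit identical Cox models to those patients. Report the agreement and both per-SD hazard ratios with intervals.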